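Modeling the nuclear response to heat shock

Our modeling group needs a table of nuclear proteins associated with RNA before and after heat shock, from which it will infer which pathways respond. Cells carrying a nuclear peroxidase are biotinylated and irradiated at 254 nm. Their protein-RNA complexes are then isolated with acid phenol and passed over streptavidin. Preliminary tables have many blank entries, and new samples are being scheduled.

Two successive enrichments leave little of UV's already low protein yield, so blanks can masquerade as lost binding.

1. After biotinylation, substitute 0.1% formaldehyde in PBS for 10 minutes at room temperature, which captures far more protein. Fixing earlier blurs localization.
2. Add 125 mM glycine for 5 minutes to stop fixation, then enrich normally.
3. Verify higher, RNase-dependent SRSF1 recovery and exclusion of actin and histone H3, because selectivity has had only limited testing.
4. Reserve UV for validating direct contacts in the model, since fixation includes indirect ones.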